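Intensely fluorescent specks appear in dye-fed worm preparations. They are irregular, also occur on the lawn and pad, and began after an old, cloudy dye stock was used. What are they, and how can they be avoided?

They are almost certainly particles of precipitated dye. Lipophilic dyes such as BODIPY and Nile Red come out of solution when a stock takes up water or evaporates, which fits the cloudiness, the irregular shapes and their presence outside the worms.

Discard the old stock and make a fresh one in anhydrous DMSO, typically at 1 to 5 mM. Check that it is completely clear, and store single-use aliquots dark and dry at -20°C, warming each to room temperature before opening. Dilute just before use with vigorous mixing, aiming for low micromolar concentrations or less. If you must use the old stock, warm it, spin at top speed for ten minutes and take the supernatant, accepting that its concentration is now uncertain.

Before imaging, wash the worms two or three times in M9 with 0.01% Triton X-100, or let them crawl on an undyed lawn for 15 to 30 minutes, which also clears swallowed particles.

To confirm the fix, compare worm-free lawns made with old, fresh and no dye. Specks with fresh dye mean you should lower the concentration, while specks without dye point to dust or contamination. Repeat any quantitative experiments that used the cloudy stock, since specks can be counted as droplets and the worms probably received less dissolved dye than intended.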